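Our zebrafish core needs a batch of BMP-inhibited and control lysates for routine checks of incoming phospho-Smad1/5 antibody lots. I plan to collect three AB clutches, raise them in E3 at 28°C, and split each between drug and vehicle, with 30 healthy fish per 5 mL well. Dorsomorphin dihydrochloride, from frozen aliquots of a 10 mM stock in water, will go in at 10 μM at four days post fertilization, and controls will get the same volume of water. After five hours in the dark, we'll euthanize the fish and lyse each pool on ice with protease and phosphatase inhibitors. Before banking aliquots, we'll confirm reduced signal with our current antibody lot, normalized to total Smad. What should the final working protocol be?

The 10 μM dose is familiar from early embryos, but it only works if enough drug crosses the skin. Dorsomorphin is a weak base that should enter mainly in its uncharged form, so uptake depends on bath pH. Standard E3 has essentially no buffer and often sits near pH 6. Unlike free base in DMSO, my dihydrochloride also brings two equivalents of acid. That is trivial in culture medium, but here it could lower the pH further, as could carbon dioxide from 30 larvae in 5 mL. The risk is that nearly all the drug stays charged and outside the fish, leaving treated lysates that resemble controls. I'm confident of the direction of this effect, though less sure of its size, and the water control wouldn't reproduce the added acidity.

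Age worries me less, since BMP signaling continues in several tissues at four days, and five hours should allow existing phospho-Smad to turn over. Effects on AMPK or VEGF receptors hardly matter for an antibody control, provided the fish remain healthy. Splitting clutches covers family differences, while cold lysis with inhibitors protects the phosphorylation. The final blot would catch failed inhibition, but only after I had spent the batch. It could also pass a pool whose signal fell because larvae were dying, which becomes more plausible if uptake improves.

For the working protocol, I'll raise the three clutches as planned and move both arms at four days into E3 with 10 mM HEPES, adjusted to pH 7.4. Each well of 30 fish in 5 mL gets 5 μL of stock or water, followed by five hours in the dark at 28°C. I'll exclude any larvae that are opaque or lack a heartbeat, then euthanize and lyse on ice with both inhibitors. I'll bank the clutch pairs showing clearly reduced phospho-Smad1/5 relative to total Smad.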